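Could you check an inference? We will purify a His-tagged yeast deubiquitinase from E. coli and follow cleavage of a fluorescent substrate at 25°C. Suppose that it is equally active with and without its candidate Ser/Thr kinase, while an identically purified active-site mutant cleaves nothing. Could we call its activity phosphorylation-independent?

A contaminating protease is the usual fear, but your inactive mutant would answer that.

The weaker point is equating "none added" with "none present". An input arriving by another route can make the intended source look irrelevant. Similarly, inhibiting sphingosine kinase 1 can do little in cultured cells, possibly because serum delivers its lipid product anyway.

Here bacterial kinases could deliver the phosphate, leading you to dismiss a real requirement. Even a protein lacking a kinase domain can apparently emerge from E. coli phosphorylated and thereby active. For yours, that is only a suspicion.

Before making the claim, compare as-purified enzyme with some given lambda phosphatase (1 mM MnCl₂, two hours, 30°C), and some treated likewise, repurified and rephosphorylated. Include a mock, and verify stripping by blot. If activity drops and recovers, phosphate probably supports it. Call phosphorylation dispensable in this assay only if activity survives verified removal.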